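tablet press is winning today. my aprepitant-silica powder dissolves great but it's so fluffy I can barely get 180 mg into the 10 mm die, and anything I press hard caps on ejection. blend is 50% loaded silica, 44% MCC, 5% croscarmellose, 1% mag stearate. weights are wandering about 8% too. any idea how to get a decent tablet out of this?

I'd dry granulate it. Your fluffy blend is probably filling unevenly and trapping air, and silica bonds poorly, so densifying it should help all three problems.

1. Add a dry binder. Try 50% loaded silica, 36% MCC, 8% copovidone, 5% croscarmellose and 1% magnesium stearate, holding back half of the last two.
2. Slug or roller compact at the lowest pressure that gives a handleable compact, since overworked granules won't bond again. Mill through a 0.8 to 1 mm screen and recompact excess fines.
3. Blend in the remaining croscarmellose, then the stearate for just two minutes.
4. Press slowly, with light precompression if you have it. Try 5, 8 and 11 kN on your 10 mm tooling, and take the lowest force giving about 60 N hardness and friability under 1%.

For a quick check today, hand fill a few weighed portions and press very slowly. If the capping stops, trapped air is the main culprit. If it persists, bonding is weak, so dilute the loaded silica to 35 to 40% with more MCC and use a larger die to keep the dose. Check the die for a wear ring too.

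Compare dissolution with the loose powder afterwards, as compaction can slow release. Avoid wet granulation, which risks crystallising the aprepitant. If tablets still won't hold, put the granules in capsules.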